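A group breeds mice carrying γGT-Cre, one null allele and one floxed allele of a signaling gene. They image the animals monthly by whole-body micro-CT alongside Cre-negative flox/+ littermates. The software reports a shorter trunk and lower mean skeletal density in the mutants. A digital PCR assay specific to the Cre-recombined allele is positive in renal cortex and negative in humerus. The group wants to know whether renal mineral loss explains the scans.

**1. How much of the scanned skeleton does the PCR speak for?**

It speaks for the humerus. Limb bones derive from lateral plate mesoderm, vertebrae from somites and spinal cord from neural tube. γGT-Cre can delete in the spine and spare the limbs, so even a sensitive assay on humerus leaves the trunk untested.

**2. What should be done before interpreting the scans?**

Assay vertebrae and cord as separate samples from several mutants. Then inspect every scan for vertebral wedging, fusion and tail curvature, counting affected mice in each genotype. Analyze limbs and spine as distinct regions. Add Cre-negative null/flox controls, because the mutants lack one copy throughout the body.

**3. Would a positive spine rule out the kidney?**

No, because local and renal effects can coexist. It would make trunk length and whole-skeleton density doubtful evidence, whereas humeral bone loss with matching mineral and hormone changes would still support a systemic effect. Little is known about which spinal cells recombine, so locate them with a Cre reporter and see whether they express the gene.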